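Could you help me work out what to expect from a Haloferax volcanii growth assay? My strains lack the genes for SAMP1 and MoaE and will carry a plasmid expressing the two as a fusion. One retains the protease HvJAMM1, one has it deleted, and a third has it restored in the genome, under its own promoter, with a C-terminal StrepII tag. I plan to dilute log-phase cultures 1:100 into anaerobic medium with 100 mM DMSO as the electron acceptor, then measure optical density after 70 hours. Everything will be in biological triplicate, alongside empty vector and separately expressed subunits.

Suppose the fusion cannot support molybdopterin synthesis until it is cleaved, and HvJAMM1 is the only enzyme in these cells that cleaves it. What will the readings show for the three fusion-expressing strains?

It helps to follow the fusion through to the optical density. HvJAMM1 cleavage frees MoaE and exposes SAMP1's diglycine, which UbaA activates so that it can carry sulfur. The two subunits then make molybdopterin, which becomes the cofactor of DMSO reductase and allows anaerobic respiration. Some freed SAMP1 will be diverted into protein conjugates and some fusion may stay uncut, but the synthase works catalytically, so partial cleavage should suffice. Without HvJAMM1, your assumptions leave everything stuck as inactive fusion.

The restored strain depends on the tag leaving the protease functional. StrepII is only eight residues long, and the catalytic zinc site is formed by residues within the JAMM domain, so serious disruption is unlikely. Native-promoter expression should give roughly normal amounts, and activity would have to fall enough to make cofactor supply limiting over 70 hours. A modest loss would probably be invisible at that endpoint.

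The other route to turbidity is whatever comes across with the inoculum. The deletion strain cannot bring a reserve of cofactor or active reductase, because it couldn't make them in the preculture either. Residual oxygen might allow a little growth, but the amount carried in a 1:100 transfer is tiny, and oxygen dissolves poorly in this salty medium. Only a substantial leak would obscure the difference, and your empty vector would reveal that.

I expect the strain retaining HvJAMM1 to grow well, roughly as the separately expressed subunits allow. The deletion strain should stay near the empty-vector baseline, at or slightly above its starting density. The strain with tagged HvJAMM1 should recover to about the level of the strain that retains it. If the separate subunits also support growth in the deletion background, that will tie the defect specifically to cleavage of the fusion.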